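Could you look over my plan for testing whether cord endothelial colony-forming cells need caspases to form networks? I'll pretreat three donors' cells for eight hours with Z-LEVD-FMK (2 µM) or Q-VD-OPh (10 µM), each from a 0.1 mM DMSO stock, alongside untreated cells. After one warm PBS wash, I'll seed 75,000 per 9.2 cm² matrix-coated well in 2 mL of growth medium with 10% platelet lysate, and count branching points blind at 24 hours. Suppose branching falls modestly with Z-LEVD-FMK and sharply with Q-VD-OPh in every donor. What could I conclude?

The detail that worries me is the stock concentration. Reaching 2 µM from 0.1 mM is a 1:50 dilution, giving 2% DMSO, while reaching 10 µM is 1:10, giving 10% DMSO. Your untreated cells get none.

Solvent would only need to reduce survival, attachment or motility to lower branching. Endothelial cells usually tolerate about 0.1%, but eight hours in 2% can plausibly impair them, and eight hours in 10% at 37°C is likely to injure or kill many. Washing removes the DMSO without undoing that damage. Solvent alone therefore predicts a modest fall with Z-LEVD-FMK and a sharp one with Q-VD-OPh, in every donor.

You could conclude that these pretreatments impair network formation, but not that caspases are required. The sharp fall is most likely dominated by DMSO toxicity, and any real caspase effect cannot be separated from it.

Remake the stocks at 10 mM, bring every condition to 0.1% DMSO, and include a matching vehicle control. Check viability after pretreatment and seed equal numbers of live cells. If branching still falls relative to vehicle, that would support a caspase requirement, although assigning it to caspase-4 would need a knockdown because Z-LEVD-FMK is not fully selective.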